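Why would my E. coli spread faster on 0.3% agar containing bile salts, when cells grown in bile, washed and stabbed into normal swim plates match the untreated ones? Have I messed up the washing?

Your washing is probably fine. I'd suspect softer agar first, though any adaptation to bile could also fade during the hours halos take to form on normal plates. The possibilities are:

1. Bile salts can soften 0.3% agar even at 0.1%, so cells may spread faster without swimming any better. Pour both sets from one batch, matching added volume, sodium and pH. Check your preparation by comparing how far identical small beads sink in uninoculated plates at assay temperature. If bile softens them, try it with 0.35, 0.4 and 0.45% agar, matching the control by firmness, never halo size.
2. Bile salts are surfactants and may let cells spread across the surface. Look for a film or irregular edge, and include a non-motile mutant to reveal passive spreading, though it can miss softening. If you see surface spreading, dry the plates a little longer and inoculate within the agar.
3. Bile may change swimming or chemotaxis reversibly. Compare speed and tumbling in liquid just after adding bile and after two hours. An immediate change suggests a direct response, while a delayed one suggests gene expression.

I'd check firmness and the surface first, then repeat with matched plates and a growth curve alongside. Trust the liquid measurements most, since equally firm gels can differ in pore structure. If swimming and growth in liquid are unchanged, suspect the gel or the response to gradients, and try a capillary chemotaxis assay. For reassurance about the wash, a quick look at the cells before and after will do.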